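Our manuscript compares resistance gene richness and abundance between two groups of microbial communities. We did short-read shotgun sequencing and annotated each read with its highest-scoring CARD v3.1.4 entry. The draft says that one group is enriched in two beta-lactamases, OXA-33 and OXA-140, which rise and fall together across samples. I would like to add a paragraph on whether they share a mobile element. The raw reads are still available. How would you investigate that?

Written up now, the paragraph would probably describe one gene as two linked genes. CARD v3.1.4 carries partial copies of OXA-4 under both of those names. Reads from a single gene get divided between them, so the counts naturally move together. Settle the gene's identity before examining its surroundings.

First, and above all, align the two references with every OXA-1 family entry in your database. Compare their lengths as well as their sequences, and you will find both contained in OXA-4. Merge them under that candidate, however rarely it was the top hit, and resist defaulting to the famous OXA-1. Treat your other hits likewise, retaining every allele that contains a given short entry and preserving variants with independently supported differences.

Second, search again without discarding ties, and report the share of reads with more than one best match. Expect a large share, because reads from shared regions fit several entries equally.

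Third, confirm the candidate by assembling each sample and comparing predicted genes with full-length references. Look beyond the first hit and check reference coverage, since truncated entries also match perfectly. Only a complete, distinguishable gene earns an allele name.

Fourth, align the reads to that gene as nucleotides. Uneven coverage or disagreement at distinguishing sites may expose a second allele that assembly concealed.

Fifth, recalculate richness from the merged list and recount, using each read once. Abundance per 16S copy is (gene reads / full gene length) / (16S reads / 16S length).

Sixth, examine the flanking genes and compare coverage per base. Matching gene and contig values support the assembled arrangement. A higher gene value suggests further contexts, whereas a higher contig value suggests some copies lack the gene. Keep host claims cautious.

In the revision, state the family, the allele your assemblies support, and the two labels you combined.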